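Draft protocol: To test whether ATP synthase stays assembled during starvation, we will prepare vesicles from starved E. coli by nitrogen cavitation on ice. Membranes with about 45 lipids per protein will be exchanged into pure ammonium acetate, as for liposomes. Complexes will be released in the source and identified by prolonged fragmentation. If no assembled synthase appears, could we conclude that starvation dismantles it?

Comments: Heat damage during vesicle formation is the obvious worry, but cavitation on ice avoids sonication's local heating.

The weaker point is a cleanup inherited from a different sample. Stripping out every additive can remove something that detection depends on, and a failure to detect then looks like absence.

Without glycerol, fewer species emerge from these crowded vesicles, and aggregation threatens long acquisitions. You could blame starvation for a synthase that simply wasn't released. Strong liposome superchargers are probably unnecessary, because you have about twentyfold less lipid to disperse. Match the agent to that ratio:

1. Make the final sample 5% (v/v) plain glycerol, 500 mM ammonium acetate and about 300 μg/mL protein, for mild supercharging and a lasting spray.
2. Run aliquots with and without glycerol at identical settings, looking for more resolved complexes with it.
3. Interpret absence only if fed-cell vesicles show assembled synthase in the same glycerol solution.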